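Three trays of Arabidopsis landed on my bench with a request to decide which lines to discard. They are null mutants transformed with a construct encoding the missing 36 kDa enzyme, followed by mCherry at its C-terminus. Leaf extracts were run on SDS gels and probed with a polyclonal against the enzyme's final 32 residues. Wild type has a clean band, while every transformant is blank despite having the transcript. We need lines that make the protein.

I am keeping all the plants for now. The wild-type lane tells me only that the serum binds the unfused enzyme. Antibodies against such a short stretch can concentrate on its free end, and joining mCherry there may leave nothing that they recognise, even with the whole stretch retained and unfolded. A good expresser would then look just like a silent line. I cannot say how likely that is, because the evidence is sparse.

I will load wild type, the null mutant and each transformant on replicate gels. One blot gets the existing serum, and the other gets an antibody against the enzyme's N-terminal half. Anti-mCherry would also answer my question, although it would miss untagged enzyme. The tag adds about 27 kDa, so I want a band near 63 kDa that is absent from both controls.

If that band appears only with the new antibody, I will keep those lines and rank them with it, checking smaller bands for cleavage. If neither antibody reveals it, I will record expression as unconfirmed.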